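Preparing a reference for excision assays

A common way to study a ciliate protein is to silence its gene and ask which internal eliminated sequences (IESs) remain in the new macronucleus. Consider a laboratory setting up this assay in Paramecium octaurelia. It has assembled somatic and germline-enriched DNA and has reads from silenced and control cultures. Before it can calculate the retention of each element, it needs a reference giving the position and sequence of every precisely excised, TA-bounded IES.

An element missing from the reference never receives a retention score. One class is lost systematically if each insertion must be explained by a single deletion. Two IESs separated by a tiny retained spacer appear as one alignment gap, because the spacer is too short to anchor. For a spacer of s bases between two retained TAs, deleting from the first germline TA to the last leaves a product s + 2 bases too short. The candidate is generally rejected although both elements are real.

Begin with the single-deletion test nonetheless. Realign each insertion, allow for all equivalent gap positions, and accept exact, TA-bounded solutions. Store the failures. Next, map the germline-enriched reads to the somatic assembly and mark positions where unusually many alignments stop. Leave TA out of this search, so that its frequency at the marked sites can show whether they are trustworthy. Match the two lists, and obtain germline sequence for unmatched read sites from the stored failures or by local assembly.

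The decisive step is to fit two deletions to these sites and to the remaining failures. Identify two neighbouring TAs at the somatic junction and look inside the germline segment for the same TAs with the same spacer. Let s range from one to the shortest spacing that the aligner dependably separates. A valid division yields two TA-bounded parts, each at least as long as the smallest confident IES, roughly 26 bp in Paramecium with one TA counted. Their summed length equals the net insertion, and their removal restores the somatic sequence base for base. List them individually and mark uncertain divisions.

Short matches occur easily in AT-rich genomes, and the error rate of this procedure is unknown. Verify the spacer and outer junctions in reads, and sequence amplicons of some discordant sites from independently prepared DNA. Any previously cloned IESs provide a sensitivity estimate, though they may include no pairs. Nested IESs need separate scoring from excision intermediates or cells that retain the outer element.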